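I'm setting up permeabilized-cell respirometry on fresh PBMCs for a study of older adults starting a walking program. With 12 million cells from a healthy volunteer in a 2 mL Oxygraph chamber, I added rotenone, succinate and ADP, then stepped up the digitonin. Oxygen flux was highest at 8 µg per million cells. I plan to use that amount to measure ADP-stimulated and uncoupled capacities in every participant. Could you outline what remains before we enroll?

Choose the dose again, this time from complete runs. In PBMCs that titration is biphasic, and its peak dose is high enough to push uncoupled capacity (E) below ADP-stimulated capacity (P). Healthy PBMCs should give roughly equal values.

1. Load separate chambers with healthy donor cells at your current density. Match the study's processing delay, staying within 24 hours.
2. Give each chamber 2, 3, 4, 5 or 6 µg digitonin per million cells with pyruvate and malate, and wait about 15 minutes.
3. Add ADP, glutamate and succinate for P. Skip oligomycin and titrate FCCP carefully for E.
4. Subtract the rate remaining after rotenone and antimycin A from both.
5. Keep the dose with E/P nearest 1 and both rates high.

Too little digitonin restricts ADP entry and underestimates P. Too much depresses E first and then both rates, so a good ratio alone is insufficient. This guidance comes from one laboratory, so confirm it with your own donors and each digitonin lot.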